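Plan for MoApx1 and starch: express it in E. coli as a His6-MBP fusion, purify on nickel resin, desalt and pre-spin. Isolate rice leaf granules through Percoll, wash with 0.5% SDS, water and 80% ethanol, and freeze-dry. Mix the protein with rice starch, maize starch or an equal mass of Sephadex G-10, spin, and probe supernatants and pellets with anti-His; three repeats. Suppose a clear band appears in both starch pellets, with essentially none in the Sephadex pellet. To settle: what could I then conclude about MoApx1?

I could conclude only that the fusion associates with starch, and could not assign the binding to MoApx1. The His6 tag has little affinity for starch, but MBP binds α-1,4-glucans, which is why it can be purified on amylose resin. It could pull the fusion into both starch pellets by itself. Sephadex is cross-linked, mainly α-1,6-linked dextran, which MBP does not appreciably bind, so that clean pellet argues against aggregation without excluding MBP binding.

I should cleave off and remove MBP, or use His6-MoApx1, and run equimolar His6-MBP alongside. If MBP-free MoApx1 pellets with starch but not Sephadex, that would support direct starch binding.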